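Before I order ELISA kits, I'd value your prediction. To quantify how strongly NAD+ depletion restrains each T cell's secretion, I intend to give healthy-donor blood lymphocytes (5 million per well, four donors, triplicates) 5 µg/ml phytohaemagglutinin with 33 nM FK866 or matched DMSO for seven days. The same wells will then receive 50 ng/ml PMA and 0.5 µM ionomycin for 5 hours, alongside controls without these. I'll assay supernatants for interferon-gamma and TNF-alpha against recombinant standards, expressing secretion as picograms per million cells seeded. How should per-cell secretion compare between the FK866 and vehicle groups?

Our readout is secretion per living cell multiplied by the number of living cells, divided by the number we seeded a week earlier. It only reports per-cell secretion if both groups finish with similar numbers.

Will they? Phytohaemagglutinin drives vehicle cells to divide, as far as the medium allows. Activated T cells depend heavily on NAMPT, which 33 nM FK866 strongly inhibits. Over seven days we should expect NAD+ and then ATP to fall, division to stall and many cells to die. Viable counts could differ roughly tenfold, which would look like 90% inhibition even if each survivor secreted normally. That is as large as the effect we want to measure.

Using the same wells also carries over a week's cytokine unless we wash. The controls without PMA and ionomycin let us subtract that, but they cannot fix the denominator.

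So we should expect much less interferon-gamma and TNF-alpha per million cells seeded with FK866, but that won't tell us how per-cell secretion compares. It may be lower too, though this design cannot say by how much. Before ordering kits, let's run a viability time course and choose a point when NAD+ is depleted but most cells are alive, perhaps days two to three. We can then wash, replate equal viable numbers with drug maintained, stimulate for five hours and recheck viability. Intracellular cytokine staining of live CD3-positive cells would answer the per-cell question most directly.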